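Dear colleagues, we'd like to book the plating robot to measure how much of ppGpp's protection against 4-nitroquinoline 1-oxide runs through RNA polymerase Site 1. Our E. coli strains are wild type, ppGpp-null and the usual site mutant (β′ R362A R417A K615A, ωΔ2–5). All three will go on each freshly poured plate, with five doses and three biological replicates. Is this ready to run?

Thank you for the details. Variation in drug potency between plates needn't trouble you, as the strains share them. Your calculation does depend on a disabling change giving a true zero, though, and such changes often leave a remainder with large consequences. A repressed DNA-mobilising enzyme can still drive its bacterial hosts to extinction, probably through slight leakage whose costs accumulate.

In your mutant, the possible leak is continued ppGpp binding, because most of the guanine pocket is untouched. Any protection it provides would be credited to other targets, making Site 1's share too small.

This allele does give a misleadingly mild phenotype, so please add a strain before booking: β′ K615A I619A D622A Q623A, with full-length ω. It lacks base recognition and is almost as sensitive as ppGpp-null cells. Please also confirm loss of binding by spotting elongation complexes with 0.1 µM radiolabelled ppGpp onto nitrocellulose. Titrate mutant and wild-type complexes up to 12.5 µM, above which they can precipitate.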